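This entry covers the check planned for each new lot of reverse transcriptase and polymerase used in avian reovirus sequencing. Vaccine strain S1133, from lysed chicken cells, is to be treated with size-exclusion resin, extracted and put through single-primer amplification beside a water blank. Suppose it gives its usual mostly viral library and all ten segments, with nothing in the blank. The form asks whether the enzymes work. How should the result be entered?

These reads arise when the enzymes successfully copy and amplify viral RNA. In field isolates, host material surviving the resin can crowd out such reads, calling for rRNA depletion and pools sized on those isolates. This check asks only about reagents, for which a vaccine strain is suitable.

1. Confirm that the blank is clean, because contamination could mimic success.
2. Compare yield and segment coverage with the control's usual values, because weak enzymes could lower them.
3. With both checks satisfied, enter a pass and release the lot without adding depletion.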